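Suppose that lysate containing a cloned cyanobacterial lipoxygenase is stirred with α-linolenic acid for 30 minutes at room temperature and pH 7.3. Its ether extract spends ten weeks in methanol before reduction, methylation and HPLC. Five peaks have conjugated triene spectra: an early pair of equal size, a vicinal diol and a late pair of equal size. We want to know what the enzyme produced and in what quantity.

Let E be the amount of 15,16-epoxytriene formed, and let f be the fraction that survives incubation and extraction. The rest hydrolyzes to a 15,16-diol and two 9,16-diols, giving a total of D = (1 − f)E.

For leukotriene A4, which hydrolyzes within seconds, f is effectively zero and E = D. The linolenate epoxide apparently lasts much longer, so that shortcut omits the amount fE entering the storage vial.

There, methanol slowly attacks C9, at the far end of the triene. Attack on either face gives a 1:1 pair of 9-methoxy-16-hydroxy diastereomers. If a fraction g reacts, the adducts total M = gfE. Neglecting other losses, we obtain:

E = D + M + (1 − g)fE.

Thus D + M, in moles, is a lower bound that approaches E as methanolysis finishes. The procedure follows from this balance.

1. To measure D and M, separate the reduced methyl esters on silica with 0.7% isopropanol in hexane (210 nm), then 5% (270 nm). The 13-hydroxide and any epoxy alcohol precede the adducts, which precede the 15,16-diol and finally the 9,16-diols.
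2. To assign them, use GC/MS, since their chromophores match. Adding water or methanol to an epoxide of mass 292 gives 310 or 324, which become 468 or 410 as silylated methyl esters. Hydrogenation should give C9 fragments at m/z 259 for 9,16-diols and 201 for adducts.
3. To keep g small, repeat the experiment with minimal acid, thorough drying, unheated evaporation and only brief methanol contact. Avoid acidic aqueous eluents. Analyze promptly, or store in about 1 mL of dry acetonitrile at −80°C under argon in amber glass with a PTFE-lined cap.
4. To test whether f exceeds zero, keep another aliquot in methanol and look for the pair growing only there. Report it as a solvent artifact.

Double dioxygenation can inflate D, so 9,16-diols alone do not establish an epoxide. Neither f nor g is known, the evidence comes from one enzyme system, and aprotic storage needs checking against fresh material.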